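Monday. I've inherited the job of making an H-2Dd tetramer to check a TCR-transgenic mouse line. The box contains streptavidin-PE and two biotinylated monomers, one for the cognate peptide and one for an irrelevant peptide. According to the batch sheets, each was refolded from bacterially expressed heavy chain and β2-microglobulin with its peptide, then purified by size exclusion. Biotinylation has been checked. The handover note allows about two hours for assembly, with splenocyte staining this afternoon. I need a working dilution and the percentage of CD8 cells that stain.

The usual thing would be to add streptavidin in portions and stain today. Is there any reason to wait?

H-2Dd gives me pause because of what happens when it starts empty, held by TAPBPR. Even a tight-binding peptide is slow to push that chaperone off. An hour leaves some attached through any amount of washing, and half-maximal staining takes two or three times more tetramer. With that starting material, I would use a tenfold peptide excess overnight at 4 °C and look for loss of the 45–50 kDa band on a gel.

But these monomers were folded around their peptides from bacterial protein. They have never met TAPBPR, and their grooves are already filled. An overnight incubation would have nothing to displace, and there is no chaperone band to follow. The handover schedule stands.

1. I'll thaw both monomers on ice, spin out any aggregates and check their concentrations.
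2. I'll calculate one mole of streptavidin for every four moles of biotinylated monomer, checking whether the vial's stated concentration includes the PE.
3. I'll add the conjugate in ten equal portions, ten minutes apart, keeping the tubes cold and dark. Gradual addition keeps monomer in excess and favours fully occupied streptavidin.
4. Between additions, I'll prepare splenocytes from a transgenic mouse and a nontransgenic littermate, and block their Fc receptors.
5. I'll stain equal cell numbers with a dilution series of each tetramer, add a viability dye and antibodies to CD3 and CD8, then wash and acquire with compensation controls.
6. I'll gate on live, single CD8 T cells and choose the lowest concentration that fully separates the positive population with little irrelevant-tetramer background. I'll report the percentage at that dilution.

The leftover reagent can go in the fridge, wrapped in foil. I'm keeping this afternoon's cytometer slot.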